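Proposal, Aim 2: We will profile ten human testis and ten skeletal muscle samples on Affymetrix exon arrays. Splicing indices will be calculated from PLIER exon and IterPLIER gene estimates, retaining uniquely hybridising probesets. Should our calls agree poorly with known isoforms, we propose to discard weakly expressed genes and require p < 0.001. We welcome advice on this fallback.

Review: Both versions rely on a difference between separately derived estimates. When the reference is the more responsive, their difference moves reproducibly without the effect being sought. Reporter assays for influenza polymerase offer a warning: a normalised score can rise as output falls, because its reference falls further.

Here an overresponsive gene estimate would produce skipping in up-regulated genes and inclusion in down-regulated ones. Your fallback would retain confident false calls.

IterPLIER does overstate changes relative to PLIER exons, and the bias survives both proposed filters. Make RMA at both levels your next step, or preferably your first. Require a near-zero correlation between splicing index and gene fold change, and report skipping and inclusion separately for each direction of expression. Keep RT-PCR for individual events, since agreement with known isoforms may remain poor.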